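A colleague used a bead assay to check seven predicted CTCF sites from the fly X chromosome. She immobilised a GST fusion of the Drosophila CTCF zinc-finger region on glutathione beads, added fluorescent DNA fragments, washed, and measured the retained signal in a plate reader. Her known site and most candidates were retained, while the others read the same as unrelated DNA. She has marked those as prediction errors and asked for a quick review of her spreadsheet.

The entries marked as errors should read "inconclusive". The eleven fingers of fly CTCF can miss sites that the complete protein binds, and replacing a gel with beads does nothing to restore missing residues or correct poor folding. Her positive control shows only that the fragment binds that particular site.

She should repeat the assay with the entire coding sequence fused to GST. This protein can be obtained in active form from E. coli. She should check that it is intact, with a calculated mass near 120 kDa, and try cooler induction if it degrades. She should then titrate it against the candidates, keeping the known site, unrelated DNA and GST-only beads as controls.

A candidate retained only by the complete protein counts as bound if those controls are clean. A negative call requires background signal throughout a full-length titration that captures the known site.

The evidence for this difference is limited and comes from gel shifts, so its size on beads is unknown. She can check by loading equal molar amounts of both fusions side by side.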